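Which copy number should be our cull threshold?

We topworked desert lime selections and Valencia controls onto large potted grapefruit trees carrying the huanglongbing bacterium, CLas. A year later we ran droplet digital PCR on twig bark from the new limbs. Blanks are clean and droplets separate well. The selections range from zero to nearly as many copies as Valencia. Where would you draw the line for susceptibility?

Cull on leaf infection and transmission, and set no threshold for twig bark. Those limbs share phloem with infected grapefruit, which probably keeps delivering bacteria. Digital PCR counts imported and dead cells just as qPCR does, so even a Valencia-like count can come from a limb that has clean leaves and transmits nothing.

Confirm that each supporting tree is infected, then assay midribs and flush separately, ideally over two years, using your own validated detection limit. Graft two 3–5 cm tip pieces per limb onto healthy sweet orange, testing part of each. Tip-prune those recipients after three months and assay their leaves at 12 and 24 months. Finish by cutting each limb to 5 cm above its union and testing the new leaves after 30 days.

Drop selections with repeatable leaf positives or Valencia-like transmission. Retain those whose leaves, regrowth, and recipients stay negative while Valencia's turn positive. Evidence for this approach is narrow and low-level infection is possible, so keep checking limbs with positive bark.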